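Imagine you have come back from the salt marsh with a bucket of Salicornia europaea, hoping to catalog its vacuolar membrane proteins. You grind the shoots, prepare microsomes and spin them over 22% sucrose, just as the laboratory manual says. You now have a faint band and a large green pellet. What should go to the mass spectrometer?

That pellet forms because membranes denser than about 1.09 g/mL fall through the cushion, and tonoplast can be among them. In the related Salicornia bigelovii, it bands at roughly 1.11–1.13 g/mL, or 26–31% sucrose. Your faint band could therefore miss most of it. That is only an estimate from one species, so measure yours. Spin microsomes on a continuous 20–45% gradient at 100,000 × g for 14 hours in the cold. Read each fraction's density, blot for V-ATPase and contaminants, and submit the tonoplast peak. Next time, collect between steps bracketing that density.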